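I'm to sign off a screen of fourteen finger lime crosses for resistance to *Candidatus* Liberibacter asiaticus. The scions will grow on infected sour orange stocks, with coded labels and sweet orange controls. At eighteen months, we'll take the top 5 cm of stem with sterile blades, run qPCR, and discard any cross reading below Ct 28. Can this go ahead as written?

What bothers me is that I'd be assigning a trait to one partner in a joined pair, using a marker that either could have supplied. A recipient then gets mistaken for a producer. I remember that a marmoset can have fluorescent sperm without the transgene, possibly because cells from his transgenic littermate deposit the protein.

My equivalent of the littermate is the rootstock. It probably keeps delivering bacteria to the scion, and qPCR will count the dead ones too. I'd overcall susceptibility and throw out useful crosses.

The high sampling point and strict cutoff look protective, but aren't enough. Apical stems occasionally read nearly as strongly as sweet orange even when the leaves remain negative and the budwood doesn't transmit. I'll change "discard" to "unresolved".

I'll add separate midrib and flush tests over two years, plus two 3–5 cm apical pieces grafted onto healthy sweet orange, to be read at 12 and 24 months. Last comes a cutback to 5 cm above the union, with new leaves tested after 30 days. The controls get everything too. A cross goes out only for reproducible leaf infection or transmission like theirs.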